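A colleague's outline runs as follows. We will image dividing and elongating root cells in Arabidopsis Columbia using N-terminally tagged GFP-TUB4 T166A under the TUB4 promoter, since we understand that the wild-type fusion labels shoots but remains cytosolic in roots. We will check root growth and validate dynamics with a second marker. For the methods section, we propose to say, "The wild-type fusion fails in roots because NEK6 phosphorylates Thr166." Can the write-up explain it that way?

It is customary to justify a construct by stating its mechanism, but here that turns a probable explanation into a fact. NEK6 phosphorylates Thr166 in vitro, which does not establish what excludes the fusion from microtubules in living roots. The improvement in labelling stands regardless. Keep your construct and checks, and write: "We used T166A, which strongly labels root microtubules, whereas wild-type GFP-TUB4 remains cytosolic in roots. NEK6 phosphorylates Thr166 in vitro, and phosphorylation probably limits incorporation of the wild-type fusion."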